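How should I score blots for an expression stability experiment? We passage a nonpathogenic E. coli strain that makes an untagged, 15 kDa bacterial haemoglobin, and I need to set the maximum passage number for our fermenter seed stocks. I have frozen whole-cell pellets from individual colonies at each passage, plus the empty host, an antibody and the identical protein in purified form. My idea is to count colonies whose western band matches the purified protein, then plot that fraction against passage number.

Matching each band to pure protein is the usual rule, but it overlooks the lysate, which can slow a small protein. Good colonies could then be counted as failures, making your passage limit needlessly short or condemning the starting stock.

Give every gel, starting with the first, a reference in the same background as the colonies. Grow empty host under matching conditions, lyse it, and stir purified protein into an aliquot before adding sample buffer. Aim for a typical colony's band strength and keep cell equivalents constant. Load pure protein, that mixture, your colonies and plain host lysate alongside one another.

Count a colony as positive when its band runs with the mixture's band and the plain host has nothing there. Decide the allowable mismatch from repeated gels. For each passage, divide positives by colonies tested, and base your limit on that curve. Recheck doubtful colonies by adding standard to their lysate, since a persistent doublet suggests a different product.

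The evidence is narrow, coming from the fimbrial protein CfaB in one laboratory. Your haemoglobin may not shift at all, and comparing the pure and mixed lanes will tell you.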